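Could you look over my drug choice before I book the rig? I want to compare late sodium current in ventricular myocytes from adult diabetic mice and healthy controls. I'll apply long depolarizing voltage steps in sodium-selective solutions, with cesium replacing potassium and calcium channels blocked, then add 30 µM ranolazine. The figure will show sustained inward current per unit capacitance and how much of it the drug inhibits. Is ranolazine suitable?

Yes, it is. Ranolazine causes trouble in adult mouse myocytes when the aim is to shorten the action potential, because at 30 µM it lengthens it. You are imposing the voltage and isolating sodium current, so action potential duration never enters your measurement. Ranolazine inhibits late current under those conditions.

Let each recording stabilize, collect baseline sweeps, and wash in the drug until the response is steady. Keep the holding potential, step length and pulse frequency identical throughout, since block depends on voltage and on channel use. Measure mean current in a fixed window well after the peak has decayed, treat leak consistently, and divide by cell capacitance.

Subtract the drug trace from the baseline trace to obtain the ranolazine-sensitive component. Run some cells from each group with vehicle for the same length of time to account for rundown. You can then compare baseline and drug-sensitive current densities between diabetic and control mice. Book the rig and use 30 µM ranolazine as planned.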